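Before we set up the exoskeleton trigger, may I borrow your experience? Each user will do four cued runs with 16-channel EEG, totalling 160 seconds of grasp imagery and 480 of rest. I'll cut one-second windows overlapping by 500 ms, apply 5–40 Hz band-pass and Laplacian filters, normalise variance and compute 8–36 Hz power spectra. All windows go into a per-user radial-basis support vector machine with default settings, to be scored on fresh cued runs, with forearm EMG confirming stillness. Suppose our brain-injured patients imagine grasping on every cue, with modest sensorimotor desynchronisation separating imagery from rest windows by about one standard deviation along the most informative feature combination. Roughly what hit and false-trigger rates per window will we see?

Let me start with what the signal allows. For two roughly normal distributions one standard deviation apart, a threshold halfway between them gives about 69% hits and 31% false triggers.

But would your classifier put the threshold there? You have roughly 320 imagery windows and 960 rest windows, and a default support vector machine penalises every error equally. With well-separated classes, that three-to-one ratio would hardly matter. Yours overlap heavily, so it pays to call the ambiguous windows rest.

The threshold that minimises total errors moves by ln(3) divided by the separation, or about 1.1 standard deviations. That puts it 1.6 above the rest mean and 0.6 above the imagery mean, giving about 27% hits and 5% false triggers. A soft-margin machine with many noisy spectral features may lean further towards rest. Overall accuracy would still look respectable, since always answering rest scores 75%, and patients who are trying on every cue could appear unresponsive.

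I'd weight the classes inversely to their frequency or subsample rest, then tune the threshold on separate runs. That gets you towards 69% and 31% at best, so you'd also need to accumulate evidence over several windows before moving the exoskeleton.

As planned, expect roughly 25% hits and 5% false triggers per window, with both falling towards zero in some users.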